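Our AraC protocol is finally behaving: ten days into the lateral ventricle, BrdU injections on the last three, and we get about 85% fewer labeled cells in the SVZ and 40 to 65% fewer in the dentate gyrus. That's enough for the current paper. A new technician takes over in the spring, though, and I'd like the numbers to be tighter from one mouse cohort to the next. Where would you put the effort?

I'd put most of the effort into cannula placement and consistent delivery, since the dentate lies farther from the infusion and is probably more sensitive to small differences in dose. Have the technician overlap with you, practice dye injections until five in a row hit the ventricle, and run a small cohort before starting real experiments.

Next, write down what currently works, including mouse age, fresh AraC preparation, pump priming, BrdU timing and the interval to perfusion. Record residual pump volume, tubing connection and cannula track for every mouse, with exclusion rules set beforehand.

Express counts relative to vehicle controls from the same cohort, stained together and counted blind. Before the handover, have both of you count the same ten sections, and keep spare tissue as a staining reference.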